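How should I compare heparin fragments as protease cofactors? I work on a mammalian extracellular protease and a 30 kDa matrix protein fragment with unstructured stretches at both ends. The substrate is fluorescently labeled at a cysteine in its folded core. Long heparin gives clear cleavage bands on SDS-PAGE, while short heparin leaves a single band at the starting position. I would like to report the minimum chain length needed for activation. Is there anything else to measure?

Measure release of the substrate's ends before setting a cutoff. Cofactors can change how deeply a protease cuts. If short heparin promotes removal of just 2 kDa, your core dye remains in a band that may be indistinguishable from the original. The long-heparin lane only establishes that you can detect bigger changes. DNA-activated SPRTN poses this problem with histone H1, though only a direct test will tell whether your enzyme does.

Replace the core label with one dye at the outermost residue of a tail. As you do not know the favored end, try each separately and use the one cut more readily. Get rid of excess dye, separate timed samples on Tris-Tricine without losing the front, and scan the entire unstained gel.

Count a heparin as activating whenever a product grows above the no-heparin and no-protease controls, even if it is just a minute peptide. To compare lengths, fit the fraction of initial full-length fluorescence to F(t) = P + (1 − P)exp(−kt), where P is the plateau, and rank by k(1 − P). List fragment sizes separately.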